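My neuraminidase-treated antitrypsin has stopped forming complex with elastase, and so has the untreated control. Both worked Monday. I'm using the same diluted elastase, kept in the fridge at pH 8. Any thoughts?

The elastase has most likely digested itself. It is active at pH 8, even in the fridge, and dilute stocks also lose protein to the tube. Both antitrypsin samples failing points to that shared reagent.

Make a fresh dilution and mix it with untreated antitrypsin at about 1:1, or slightly less elastase, since excess enzyme degrades the complex. If the complex returns, you have your answer. You can also compare old and fresh enzyme on a chromogenic elastase substrate in minutes.

If fresh, active enzyme fails too, thaw new antitrypsin and check the old material for cleavage or polymers, then check the buffer pH.

From now on, freeze concentrated single-use elastase aliquots at about pH 5 in low-binding tubes, and dilute just before use.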